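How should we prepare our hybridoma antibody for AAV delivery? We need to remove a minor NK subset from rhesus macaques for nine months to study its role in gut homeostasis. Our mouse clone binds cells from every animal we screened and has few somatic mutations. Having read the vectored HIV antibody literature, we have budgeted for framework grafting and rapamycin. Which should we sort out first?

Try going without either. Those HIV antibodies are exceptionally mutated, which correlates with anti-drug antibodies (ADA), so they can make your prospects look much worse than they are. Mouse variable domains can support months of depletion, whereas grafting risks affinity and rapamycin perturbs NK cells.

Put your existing domains on rhesus IgG1-LS, include three miR-142 target sites in the 3′ UTR, and give a few seronegative animals AAV9 intramuscularly at 3 × 10^12 genome copies/kg. Experience is limited, so monitor them, and escalate if ADA climbs while antibody collapses and targets return.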